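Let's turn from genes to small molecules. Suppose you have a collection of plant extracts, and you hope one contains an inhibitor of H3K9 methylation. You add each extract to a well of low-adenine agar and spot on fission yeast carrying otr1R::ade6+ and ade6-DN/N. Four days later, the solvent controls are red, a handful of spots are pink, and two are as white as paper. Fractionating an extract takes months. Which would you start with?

Before you vote for white, ask what a perfect inhibitor would do. It would mimic deleting clr4. And the color of that deletion depends on the other ade6 copy in the cell. With ade6-m210 it is close to white, but with our allele, ade6-DN/N, it is plainly pink.

So spot a clr4∆ strain with our allele on the same agar, with the same solvent, and favor extracts that reproduce its shade. Going whiter cannot mean removing more methylation, because the deletion has none left. A white spot might instead reflect impaired chaperones, altered transcription or a block in making pigment. Reporter RT-qPCR will tell you whether it is even desilenced.

Before you fractionate a pink hit, check that tlh RNA rises and that H3K9me2, measured by ChIP against act1, falls at both dg and tlh. An RNAi inhibitor should spare tlh.

Bear in mind that this color rule rests mainly on mutants, and labs don't all agree. Your own control spot is how you test it.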